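One misaligned read can veto a real deletion. I've been reading about single-cell sequencing, where a strict filter requires all reads from the affected chromosome to agree, and so loses many true events. The general point is that a test of perfect conformity removes real cases whenever they have some way of looking imperfect.

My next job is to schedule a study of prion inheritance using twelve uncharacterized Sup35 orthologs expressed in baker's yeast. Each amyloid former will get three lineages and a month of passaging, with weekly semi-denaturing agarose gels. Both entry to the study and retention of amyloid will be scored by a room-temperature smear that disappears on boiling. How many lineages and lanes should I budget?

My numbers also hang on an all-or-nothing match to an ideal, which will shut out any positives that fall short of it. Polymer left after boiling would be my stray read, vetoing a real amyloid. I would budget too few lineages and end up describing inheritance only for easily dissolved aggregates.

The match isn't exact. The stray read is an error, whereas amyloid from an unfamiliar domain can really survive boiling in part. Some also enters the gel only after boiling, probably because heat fragments it, so merely tolerating a little leftover smear won't do. With evidence from just one ortholog, I can't predict how many will behave this way.

I'll therefore budget for up to 36 lineages and 72 lanes a week, plus controls. Every sample gets split in 1% SDS for 7 minutes, unheated or boiled, beside a heat-sensitive amyloid that must collapse. At entry and at every passage, a polymer smear in either lane counts as evidence of amyloid. I'll check entrants with thioflavin T, then fix the schedule.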